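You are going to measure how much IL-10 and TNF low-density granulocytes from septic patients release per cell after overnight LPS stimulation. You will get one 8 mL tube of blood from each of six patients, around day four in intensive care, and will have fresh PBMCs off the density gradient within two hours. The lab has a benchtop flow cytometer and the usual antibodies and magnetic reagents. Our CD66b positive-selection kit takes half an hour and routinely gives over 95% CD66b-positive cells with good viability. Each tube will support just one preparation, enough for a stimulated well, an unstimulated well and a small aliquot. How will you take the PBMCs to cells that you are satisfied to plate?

With fresh PBMCs and only one preparation per patient, your quick CD66b kit is attractive. Granulocytes deteriorate rapidly, so extra handling needs a good reason. Beads could activate them somewhat, but both wells share that exposure, and the unstimulated well will reveal outright cytokine induction.

The assay, however, will measure cytokine from everything in the well, which you then divide by the number of granulocytes. That makes the identity of the remaining few percent important. Lymphocytes respond weakly to LPS and should contribute little. Eosinophils carry CD66b, but are usually scarce in sepsis. Immature neutrophils belong in the population you want.

Monocytes are harder to dismiss. They share this gradient layer, can stick to activated granulocytes, and can release far more TNF and IL-10 per cell. If each made a hundred times as much, 2% contamination would supply about two thirds of your signal. Sepsis may blunt their TNF response, but you cannot count on it silencing IL-10. The unstimulated well won't expose them, and a monocyte attached to a granulocyte can even score as CD66b-positive.

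Finding them after selection would leave you with an uninterpretable sample and no replacement, so they should be removed beforehand. CD14 depletion costs time and may take some weakly positive granulocytes, but monocytes are generally much brighter, and you can accommodate a lower yield with smaller wells.

I would therefore deplete the PBMCs with CD14 beads in cold buffer containing EDTA, run the CD66b selection on the unbound fraction, then count and plate equal numbers of viable cells. Spend the aliquot on one flow stain for residual monocytes, using CD14, bright CD33, CD66b and scatter, without discarding doublets unseen. Aim for about 0.1% or fewer, and treat weak secretion from preparations above that as unattributable. I am confident the extra step is worthwhile, though much less sure that any measurable IL-10 will remain once the monocytes are gone.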